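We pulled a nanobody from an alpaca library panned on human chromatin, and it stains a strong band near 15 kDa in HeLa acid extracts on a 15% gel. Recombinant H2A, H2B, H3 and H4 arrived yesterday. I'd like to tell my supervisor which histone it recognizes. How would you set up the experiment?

The standard layout is one histone per lane, but that misses nanobodies specific for the H2A–H2B dimer. These can still stain extracts, probably because the overlapping histones pair up again after transfer.

Stay with your 15% gel. Run extract, the four individual histones, H2A plus H2B, H3 plus H4, and all four combined, using 0.5–1 µg of each, unchanged between lanes. A positive pair whose members are negative points to a partner requirement. Before reporting it, show that soluble partner rescues signal on single-histone strips and that ELISA reactivity also requires the pair.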